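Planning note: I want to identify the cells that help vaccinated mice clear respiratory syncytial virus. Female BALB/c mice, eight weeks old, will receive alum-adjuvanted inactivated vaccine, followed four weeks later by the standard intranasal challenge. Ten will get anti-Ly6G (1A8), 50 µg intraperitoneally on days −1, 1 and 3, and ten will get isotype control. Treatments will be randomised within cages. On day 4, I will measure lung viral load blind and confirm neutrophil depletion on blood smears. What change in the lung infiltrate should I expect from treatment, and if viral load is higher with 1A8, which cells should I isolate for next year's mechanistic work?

I need to start with what the vaccine does to the lung. Alum with inactivated RSV primes a Th2 response in BALB/c mice, so challenge should bring in abundant eosinophils alongside neutrophils and CD4 T cells. Eosinophils can have antiviral activity, which makes them candidates for clearance too.

What else does the antibody do? It is a rat IgG, but an anti-rat response has little time to develop over five days, and the isotype controls for foreign protein. It can mask Ly6G and fake depletion by flow cytometry, but my smears rely on morphology. It also largely spares the Ly6C-high monocytes that anti-Gr-1 would remove. Randomising within cages and reading blind deal with the obvious biases.

That leaves my assumption that Ly6G marks only neutrophils. It is a good approximation in a resting mouse, but I recall that a subset of eosinophils expresses Ly6G in allergic, IL-5-rich lungs, much like the ones I am creating. I am unsure how large that subset would be here, or whether 50 µg doses would remove it. Still, if 1A8 depletes those cells, viral load could rise with neutrophils contributing little. Blood smears would show successful neutrophil depletion either way, and would say nothing reliable about lung eosinophils.

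I therefore expect fewer lung neutrophils and possibly fewer eosinophils, and a higher viral load alone would risk sending me after the wrong cell for a year. I will reserve part of each day 4 lung for absolute counts of both, identifying eosinophils as Siglec-F-positive, CD11c-low cells and neutrophils without relying on Ly6G, and assessing eosinophil Ly6G in the isotype group. If eosinophils are preserved and essentially Ly6G-negative, I will isolate neutrophils. If they carry Ly6G or fall with treatment, I will isolate both populations separately and leave the attribution open until I have compared them.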